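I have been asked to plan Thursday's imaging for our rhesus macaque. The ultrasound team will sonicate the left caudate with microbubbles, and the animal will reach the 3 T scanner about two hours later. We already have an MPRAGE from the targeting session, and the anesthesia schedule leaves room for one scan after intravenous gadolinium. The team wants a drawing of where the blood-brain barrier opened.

Simply repeating the MPRAGE could give me too small an outline, because faint leakage blends into the tissue contrast. FLASH would flatten that background, but I might then trace bright vessels. I need the blood dark too, so I will run T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE) at TR 700 ms and TE about 6.4 ms. Moving blood fades along its echo train, leaving leaked gadolinium to trace. Other labs report mixed results, so I will verify that large vessels are dark and the right caudate lacks similar foci.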